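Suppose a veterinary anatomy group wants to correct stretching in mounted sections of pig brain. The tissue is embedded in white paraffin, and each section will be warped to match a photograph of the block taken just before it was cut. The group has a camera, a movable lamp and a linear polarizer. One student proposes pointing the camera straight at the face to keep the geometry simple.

1. What would the student's proposal cost?

Face-on photographs of this material lose detail and edge definition, which the warping needs.

2. What arrangement gives usable pig brain images?

Set camera and lamp opposite each other at Brewster's angle, 57° from the normal, with the polarizer passing s-polarized light. Then raise only the lamp a few degrees. In human neocortex, this improves the weak exact-angle contrast and reverses gray and white matter brightness.

3. Should they keep raising it until the stripes vanish?

No. If the offset grows too large, buried tissue can appear. They should stop at the first clear image and tolerate some stripes.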